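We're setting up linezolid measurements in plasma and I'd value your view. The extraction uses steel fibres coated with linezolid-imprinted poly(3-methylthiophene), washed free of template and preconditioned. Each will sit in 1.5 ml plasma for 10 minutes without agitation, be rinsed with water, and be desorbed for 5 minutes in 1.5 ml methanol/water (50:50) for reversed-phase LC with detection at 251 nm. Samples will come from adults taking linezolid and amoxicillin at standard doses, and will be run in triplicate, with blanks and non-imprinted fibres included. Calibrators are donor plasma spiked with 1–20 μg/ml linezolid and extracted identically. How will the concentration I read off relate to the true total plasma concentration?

Fibre microextraction was developed largely on dilute aqueous samples. It assumes that the analyte is freely available, reaches the coating at a reproducible rate and finds spare binding capacity. Plasma needs examining on those points.

The fibre samples unbound drug, and ten unstirred minutes will recover only a small fraction of it. However, the calibrators are plasma labelled by total concentration, so protein binding, viscosity and incomplete recovery largely cancel. Linezolid is only about 31% bound. Even a fall to 20% in a patient with low albumin would raise the free fraction by only about 16%, and most patients will differ less.

Competition deserves more thought, because an imprinted coating has finite sites and amoxicillin is absent from the calibrators. The two drugs are similar in mass, at 365 and 337 Da, and circulate at broadly comparable concentrations. Displacement would lower the result without showing in the blanks. For a material bias, however, amoxicillin would have to block roughly 15% or more of linezolid uptake. Similar size alone is weak grounds for expecting that. Amoxicillin is very hydrophilic, zwitterionic or anionic at plasma pH, and differently shaped from largely neutral linezolid. Some may adsorb, particularly on charged polymer sites, but the coating already faces far more abundant plasma anions and aromatic compounds in both samples and standards. Short, unstirred extraction also limits loading and hence displacement. Any amoxicillin carried through should elute well before linezolid on a reversed-phase column.

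The reading should therefore approximate the true total plasma concentration within 1–20 μg/ml, with ordinary assay error of roughly 10–15% and no correction for protein binding or recovery. Routine selectivity validation should include a low linezolid control spiked with a peak concentration of amoxicillin, with little change expected.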